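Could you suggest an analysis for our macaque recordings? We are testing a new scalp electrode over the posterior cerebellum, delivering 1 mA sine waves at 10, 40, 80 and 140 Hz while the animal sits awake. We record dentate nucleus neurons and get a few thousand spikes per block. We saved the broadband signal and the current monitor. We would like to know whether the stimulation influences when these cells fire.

Plan for cells that prefer two moments in each cycle. Dentate neurons pool Purkinje cells from folded cortex, where opposite orientations may be excited on opposite half-cycles. Standard phase-locking values and pairwise phase consistency can then sit near zero despite precise timing.

1. Subtract a moving cycle-averaged artifact template before sorting. A notch at the stimulus frequency leaves harmonics behind.
2. Assign each spike a phase θ from the monitor, and view histograms for all cells at all four frequencies.
3. Calculate |mean(exp(iθ))| and also |mean(exp(2iθ))|, which makes opposing clusters add. This is the essential step.
4. Accept entrainment when the greater score passes a conservative 4.2/√N, where N is the spike count. Verify chance levels using unrelated false cycle lengths.
5. Label an accepted response bimodal only if the doubled score wins. Compare waveforms across phases, because losing spikes at both current extremes can also create two peaks.

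The expectation of paired peaks comes from anesthetized rat thalamus and may not carry over to awake monkeys. Your histograms will show whether it does.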